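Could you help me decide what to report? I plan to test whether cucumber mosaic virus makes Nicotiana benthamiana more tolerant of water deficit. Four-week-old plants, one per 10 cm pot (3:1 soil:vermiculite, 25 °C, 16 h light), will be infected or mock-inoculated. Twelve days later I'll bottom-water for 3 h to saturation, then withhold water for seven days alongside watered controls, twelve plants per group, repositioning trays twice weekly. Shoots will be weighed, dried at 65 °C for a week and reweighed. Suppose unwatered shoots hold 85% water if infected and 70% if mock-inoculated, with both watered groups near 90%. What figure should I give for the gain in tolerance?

Shoot water content after seven days reflects both how a plant copes with dry soil and how dry its soil has become. Saturating the pots equalises the starting supply, but each plant then sets its own rate of depletion.

That matters because cucumber mosaic virus commonly stunts N. benthamiana, reduces leaf area and can lower stomatal conductance. Twelve days is enough for those effects to develop. In a 10 cm pot holding roughly 150 to 200 mL of available water, an illustrative loss of 40 mL daily would exhaust the supply in four or five days. A smaller infected plant whose pot lost 25 mL daily would only be running short around harvest. With no improvement in tolerance at all, the mock plant would be badly wilted and the infected one only beginning to wilt.

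The observed difference is substantial. Water contents of 90%, 85% and 70% correspond to about 9.0, 5.7 and 2.3 g of water per gram of dry matter. However, two or three extra days in exhausted soil could plausibly produce that whole gap. The watered controls show that infection barely changes baseline hydration, but they cannot show that the unwatered groups experienced equal drought. Their dry weights will help reveal how much stunting occurred.

No figure for a gain in tolerance is justified by this design. The supportable statement is that infected shoots had a water content 15 percentage points higher after seven days without watering, reported alongside shoot dry weights. The likeliest explanation is slower water use by smaller plants. Testing tolerance requires weighing pots daily and adjusting water so that both groups follow the same soil moisture decline, then comparing leaf relative water content, growth relative to each group's watered controls, and recovery after rewatering.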